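A pellet of undissolved powder can remain when coarse cellulose is digested for sugar analysis after the customary hour in strong acid. Glucose then reads low, probably because acid seeps slowly into the packed grains.

My other reading concerns peptide released by leaky E. coli in reactors. Acid extraction misses nearly all the product that a detergent gel reveals, probably because membrane vesicles enclose it. Both assays apparently report only what their reagent can get at.

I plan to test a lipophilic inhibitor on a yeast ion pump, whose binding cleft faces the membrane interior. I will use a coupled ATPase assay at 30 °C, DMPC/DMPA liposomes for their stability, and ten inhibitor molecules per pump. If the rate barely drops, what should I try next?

My cleft is buried in lipid much as the cellulose is buried in its grain and the peptide perhaps in its vesicle. I could call the pump insensitive when little drug has arrived. Unlike those analysts, though, I need my enclosure intact, so I should change its composition.

One bacterial transporter requires around 300 inhibitor molecules per protein in DMPC/DMPA, against ten in native-like POPE/POPG, possibly owing to poorer penetration. Lipids that support activity can thus hide inhibition, though I can only suspect it for my pump.

I would prepare a yeast-like mixture beside the original, matching lipid-to-protein ratios, and titrate both from 1 to at least 300 equivalents, with an hour's preincubation and separate solvent controls. Low-dose inhibition in the new mixture alone would tell me to switch.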